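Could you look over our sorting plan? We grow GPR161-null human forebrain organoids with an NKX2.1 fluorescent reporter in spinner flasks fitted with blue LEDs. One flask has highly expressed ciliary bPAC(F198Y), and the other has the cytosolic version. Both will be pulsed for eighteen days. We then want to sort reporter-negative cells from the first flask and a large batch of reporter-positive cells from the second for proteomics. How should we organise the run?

Change the source of your positive cells before booking the sorter. Eighteen days of strong cytosolic cyclase activity should be treated as a dorsalising treatment. Prolonged cAMP elevation can reverse this mutant's ventralisation from either compartment, so both flasks may yield mostly reporter-negative cells.

1. Add a flask of the parental mutant reporter line and collect your ventral cells from it.
2. Pilot continuous 500 nM forskolin on that parent. If the reporter falls, plan for it to fall with lit cytosolic bPAC as well.
3. Keep small dark cultures of both bPAC lines, handled under 660 nm light, and include illuminated parental cultures.
4. Start with 100 ms pulses at 470 nm every two minutes, since longer pulses can impair viability.
5. Measure the reporter-positive fraction in siblings, then divide the number of cells you need by that fraction to size the harvest, allowing extra for sorting losses.

The evidence for cytosolic rescue is limited, and your flasks will deliver their own light dose. Use the cytosolic line as an inactive control only after showing specificity at that dose and duration.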